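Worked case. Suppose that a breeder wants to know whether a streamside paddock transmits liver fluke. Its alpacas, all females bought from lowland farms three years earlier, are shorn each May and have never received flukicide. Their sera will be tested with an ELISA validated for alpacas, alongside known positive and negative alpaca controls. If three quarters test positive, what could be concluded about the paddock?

A test's performance in an unusual species is the natural first concern, but the validation and controls answer it.

The harder problem is that the subjects arrived from elsewhere in an unknown state. When a condition can endure, a single later measurement adds what was brought in to what was gained on site. A long residence separates the two only if the condition is known to fade within that time.

Here the lowland farms are a rival source, and nothing establishes that three years would erase an untreated infection. The result could overstate the paddock's risk, leading the breeder to give up useful grazing while continuing to buy infected stock.

Cattle give grounds for this suspicion. Infection acquired by heifers can apparently keep many untreated cows seropositive for years, probably because a few flukes outlive the rest. The familiar loss of antibodies in about six months follows effective treatment. Whether alpacas show the same persistence needs checking, so the supposed result would establish exposure without locating it.

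To locate it, obtain numerical antibody values, egg counts and each animal's grazing history. Modest values that fall on repeat sampling, with few eggs, would be consistent with old infection. High values and several shedders would raise suspicion of reinfection, although eggs show only that live flukes are present. Treat infected animals under veterinary advice. Meanwhile, follow the females that are negative in both blood and faeces, grazing them on this paddock alone, with serology after the season and faecal tests in late winter. Their seroconversion would implicate the paddock, whereas continued negative results would indicate low risk that year.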